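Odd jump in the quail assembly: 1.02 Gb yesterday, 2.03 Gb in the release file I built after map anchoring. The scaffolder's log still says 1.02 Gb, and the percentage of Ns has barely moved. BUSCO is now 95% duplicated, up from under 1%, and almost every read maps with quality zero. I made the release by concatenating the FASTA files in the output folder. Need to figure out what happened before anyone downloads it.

You almost certainly concatenated two copies of the genome, probably the anchored chromosomes plus the input scaffolds, or a combined FASTA plus its component files. That doubles the length and the BUSCO copies, leaves the N percentage alone, and gives each read two equally good hits. The assembly itself should be fine.

Take the release offline, then run seqkit stats on every FASTA in the folder. Look for one file of 1.02 Gb and another file or set adding up to about the same. Check the release headers too. Repeated names mean the same records went in twice, while chromosomes alongside scaffolds that the AGP places within them mean the input was included.

Rebuild in a clean directory using explicit filenames. You want the chromosomes plus only the unplaced scaffolds, and the scaffolder may already have written exactly that file. If the contents are unclear, regenerate it from the AGP and input scaffolds. Removing identical sequences isn't enough, because it misses scaffolds embedded in chromosomes.

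Before uploading, confirm that the total is about 1.02 Gb, each input scaffold is represented once, BUSCO duplication is below 1%, and a read subset maps with normal qualities against a fresh index. Publish with a new version and checksum, and rerun anything that used the doubled file.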